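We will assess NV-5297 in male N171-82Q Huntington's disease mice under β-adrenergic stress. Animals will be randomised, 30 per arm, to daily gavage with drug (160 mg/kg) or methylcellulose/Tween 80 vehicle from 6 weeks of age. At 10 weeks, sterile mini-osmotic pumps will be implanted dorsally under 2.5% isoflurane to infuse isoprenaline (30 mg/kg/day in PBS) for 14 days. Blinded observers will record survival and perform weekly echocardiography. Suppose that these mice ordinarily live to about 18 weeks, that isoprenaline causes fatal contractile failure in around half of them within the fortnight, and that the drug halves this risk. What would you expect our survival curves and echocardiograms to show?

Continuous isoprenaline drives cardiac β-adrenergic receptors, raising heart rate and workload until a vulnerable heart loses contractile function. Infusion here spans weeks 10 to 12, well before the usual death at about 18 weeks, so Huntington's disease alone should kill few animals in that window.

Could anaesthesia, surgery or carrying the pump account for the deaths? To matter, they would have to kill a substantial fraction of the mice. Brief isoflurane anaesthesia and subcutaneous implantation are minor procedures, and these animals are far from end stage. Both randomised arms also undergo the same operation, so an occasional surgical loss would neither create a drug benefit nor compare with 50% mortality from heart failure.

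The survival curves should therefore separate during infusion, reaching roughly 50% with vehicle and 75% with NV-5297 by day 14. That corresponds to about 15 deaths against 7 or 8. With 30 per arm, a difference of this size lies near the significance threshold, so report the hazard ratio and its confidence interval alongside the log-rank test.

Echocardiograms should be broadly similar before implantation. After any early stimulation of contractility, vehicle-treated mice should show falling ejection fraction and fractional shortening, with larger end-systolic dimensions. Treated mice should retain better function, although the day 14 gap may look smaller because the worst hearts have already been lost. Overall, expect better contractility and about half as many deaths with the drug.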